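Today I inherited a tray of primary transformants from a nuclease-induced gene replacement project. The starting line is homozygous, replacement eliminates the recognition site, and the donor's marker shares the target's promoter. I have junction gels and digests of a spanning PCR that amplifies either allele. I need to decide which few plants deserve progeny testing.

These bands come from a mixture of repair events. Strong, early cutting tends to destroy both sites, sometimes replacing one allele. Weak or late cutting leaves patches of altered tissue that may miss the germline. Meanwhile, this donor can recombine with itself and carry a perfect junction elsewhere. A half-cut plant with the right junction could therefore easily disappoint me.

I will map the primers against all transferred DNA, confirm that the starting line cuts completely, and score cut signal over total signal. Fully resistant plants with any junction go first. That includes oversized bands, since true targeting can involve end joining on one side. Half-cut plants get leftover space.

After selfing, I will screen about twelve offspring each for loss of the original allele with retention of the junction. I will then sequence the spanning product and check both ends by blotting and long-range PCR.

The evidence for this priority is sparse, and end joining alone can produce resistance, so the offspring must settle it.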